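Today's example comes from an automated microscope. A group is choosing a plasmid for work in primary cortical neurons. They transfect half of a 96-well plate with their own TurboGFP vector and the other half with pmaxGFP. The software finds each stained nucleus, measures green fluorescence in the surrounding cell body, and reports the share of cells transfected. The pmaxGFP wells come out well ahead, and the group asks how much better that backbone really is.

This plate cannot tell them. Imaging software applies a threshold just as a cytometer does, and faint cells fall below it. TurboGFP, though a close relative of the kit's aggregating GFP, tends to give fainter cells. The reporter alone can thus make the kit backbone look superior.

The remedy is to give both backbones the very same reporter. Transfer the TurboGFP insert into the kit plasmid, preserving its translation start context and position in the message. Then plate neurons for four conditions: the group's vector, the rebuilt kit plasmid, the original, and a nonfluorescent plasmid for thresholding. Use equimolar DNA and fixed exposures, and repeat on different days.

For each day, calculate ratios of both percent positive and intensity. Their vector divided by the rebuilt plasmid answers the backbone question. The rebuilt plasmid divided by the original shows the reporter's share, which needs measuring because the evidence is too sparse to predict it in neurons. If the two TurboGFP plasmids tie, the kit's lead came from its insert.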